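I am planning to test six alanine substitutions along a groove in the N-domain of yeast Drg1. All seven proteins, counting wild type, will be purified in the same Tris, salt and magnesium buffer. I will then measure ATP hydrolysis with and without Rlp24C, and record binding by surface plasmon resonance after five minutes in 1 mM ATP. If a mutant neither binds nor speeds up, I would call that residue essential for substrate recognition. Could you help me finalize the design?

Make two preparations of all seven proteins, one without nucleotide and one with 1 mM ADP in every purification buffer. Including ADP changes which Drg1 N-domain variants look defective. A mutant that neither binds nor responds to Rlp24C after your purification can do both after purification with ADP, and your five minutes in ATP will not remove that binding difference. A seemingly normal mutant can also show raised basal activity only in its ADP preparation.

Always use the identically purified wild type as the reference, because ADP purification lowers its binding signal too. Measure basal and stimulated hydrolysis with at least two biological replicates, each in triplicate. Keep 1 mM ATP in the preincubation and running buffer, and record dissociation as well as association, so that you can recognize a mutant that binds but does not release.

Schedule fourteen purifications per replicate. Label every phenotype with its purification condition, and reserve your claim that a residue is needed for recognition for substitutions that lose binding in both preparations.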